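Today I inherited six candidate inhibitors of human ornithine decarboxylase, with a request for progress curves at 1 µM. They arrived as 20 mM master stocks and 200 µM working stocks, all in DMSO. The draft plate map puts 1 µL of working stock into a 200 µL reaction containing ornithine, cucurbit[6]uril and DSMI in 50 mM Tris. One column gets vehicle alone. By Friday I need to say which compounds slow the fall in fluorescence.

One microlitre in 200 means 0.5% DMSO sharing a well with cucurbit[6]uril, which binds that solvent and lets go of DSMI. I estimate the surviving signal as 1/(1 + 0.5/0.056), or about 10%. Everything would start dim and barely move, including the vehicle column, so normalising would recover nothing.

The master stocks solve this. Going from 20 mM to 1 µM leaves 0.005% DMSO, where the loss should be negligible. I will make 100 µM intermediates in buffer, watch for precipitation, and use 2 µL per 200 µL reaction. Vehicle gets the same dilutions.

That ceiling is only thinly supported, so I will first titrate DMSO from zero to 0.5% against both complex and free dye, taking the window as fluorescence without putrescine minus fluorescence with saturating putrescine. I also need each compound tested without enzyme, in case it displaces dye. Dropping to 10 mM Tris may widen the window if the pH holds, but I would still have to cut the solvent.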